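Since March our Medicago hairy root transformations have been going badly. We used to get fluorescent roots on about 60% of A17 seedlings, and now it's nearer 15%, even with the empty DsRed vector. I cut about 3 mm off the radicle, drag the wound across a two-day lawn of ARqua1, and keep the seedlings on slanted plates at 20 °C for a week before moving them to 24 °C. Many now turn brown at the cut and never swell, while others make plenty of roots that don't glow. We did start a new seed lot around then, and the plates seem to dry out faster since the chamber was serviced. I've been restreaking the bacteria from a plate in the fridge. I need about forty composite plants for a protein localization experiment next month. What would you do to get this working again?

My best bet is that the wounds are drying out, with a deteriorating bacterial culture as a second problem. Drying would explain the brown cuts that never swell, while plasmid loss would explain plentiful dark roots. I'd fix both now.

1. Keep the wounds moist. Pour thick Fåhraeus slants, cut seedlings in a little sterile water, and inoculate immediately, making sure the wound touches the agar. Seal with Parafilm with a few slits at the top, and shield the plates from the fan. Put a temperature logger beside them, since the service may also have left that shelf warmer than 20 °C.

2. Restart ARqua1 from the −80 °C stock, or retransform it. Streak on TY with streptomycin at 100 µg/mL and fresh vector antibiotic, confirm the plasmid by colony PCR, and grow a selective lawn for two days at 28 °C. Check a known DsRed root under your microscope too.

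3. Check the seed lot, which is likelier to be responsible if germination is slow or uneven. Use only healthy seedlings with radicles about 1 cm long, and shorten scarification or bleaching if the tips look damaged.

To separate the causes, compare fresh and fridge bacteria on protected and usual plates, with about 20 seedlings per combination. Add old seed under the best conditions if you have any. Swelling after a week gives an early indication, and you can score fluorescence at three weeks.

Start the production batch alongside that test, because the plants need about four weeks. I'd inoculate 300 seedlings over two sessions, which gives about 45 positives even at 15%. If your T-DNA carries nptII, kanamycin at 25 mg/L will suppress untransformed roots. Otherwise, trim off dark roots at the first screen.

If the cuts are still browning after a week, repeat straight away in another chamber with seed and ARqua1 from a lab where the method is working.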